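Ninety minutes in formalin makes a rat's eye firm enough for the retina to be lifted from its pigmented backing. An analyst measuring drugs in these layers might avoid the bath for fear of leaching. Yet pigmented eyes can lose surprisingly little, for reasons not established, although each drug needs checking.

A biochemist might similarly expect detergent to release DNA from the protein p53 after glutaraldehyde fixation, since this fixative reacts poorly with DNA. Nevertheless, labelled DNA travels with the protein through a cold detergent gel, showing which assemblies carry it. Whether it is bonded or trapped is unknown.

Both substances seem free to escape, and both remain in useful amounts.

**Worked case**

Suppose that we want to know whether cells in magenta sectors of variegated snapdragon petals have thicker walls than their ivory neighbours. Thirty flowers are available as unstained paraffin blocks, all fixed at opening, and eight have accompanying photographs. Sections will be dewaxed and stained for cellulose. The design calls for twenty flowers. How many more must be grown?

The tempting answer, twelve, assumes that a soluble marker cannot have stayed put during processing. That is the assumption made about the drug and the DNA, with pigment now the marker and embedding the treatment. It would exclude twenty-two potentially usable flowers and delay the work by months.

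Possibly none need be grown. In snapdragon, magenta, yellow and unpigmented regions can remain distinct in wax sections, though the reason is unknown. Unlike the DNA on its gel, however, the colour does not last until the final readout: dewaxing and later processing remove it.

Cut trial sections from the photographed flowers and view them unstained under brightfield. If their sectors match the photographs, screen the other blocks. Photograph every usable section in wax, recording its position and orientation, and check the images before dewaxing. After staining, or hybridization in an expression study, photograph the same fields and align them by veins. Grow replacements only if fewer than twenty flowers have identifiable sectors.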